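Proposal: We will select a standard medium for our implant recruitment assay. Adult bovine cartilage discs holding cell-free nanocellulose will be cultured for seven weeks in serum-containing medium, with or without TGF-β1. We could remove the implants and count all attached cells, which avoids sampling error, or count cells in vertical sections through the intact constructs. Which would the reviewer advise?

Review: Either count will be read as success, although cells may arrive for more than one reason. When failure can produce the same observation as success, the group that fails most gets undeserved credit. Memory tests have this problem: someone may call a lookalike picture "new" because they spotted the change, or because they never recalled the original.

Here the failure is tissue breakdown. Cartilage cultured for weeks can lose its surface, which seems to let chondrocytes escape onto the implant. TGF-β1 can reduce both erosion and colonisation, so you might adopt the medium that preserves cartilage worst. Not every laboratory sees this, and detached implants would give you no way to check.

Use the sections, and include the whole articular surface. Score erosion blind from 0 (smooth) to 3 (complete loss), with freshly fixed discs to show preparation damage, and count implant cells in those same sections. Plot both for each medium. Treat a higher count as support for recruitment only if erosion is no worse.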